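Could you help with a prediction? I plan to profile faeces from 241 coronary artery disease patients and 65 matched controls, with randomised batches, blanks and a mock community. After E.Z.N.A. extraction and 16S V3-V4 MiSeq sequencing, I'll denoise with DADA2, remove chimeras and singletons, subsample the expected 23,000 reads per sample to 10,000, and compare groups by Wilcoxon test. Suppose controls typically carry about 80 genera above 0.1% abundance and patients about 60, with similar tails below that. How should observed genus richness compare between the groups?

Your workflow was developed for bacteria-rich communities, with human stool among its main applications. It relies on enough bacterial DNA to swamp reagent contaminants, little interfering host template, and organisms that the primers and reference databases cover well. Faeces from both groups should meet those conditions. Incomplete lysis of tough Gram-positive cells could lower some abundances, particularly without bead beating, but to erase your difference it would have to suppress the controls' extra genera selectively, by roughly tenfold or more. That is unlikely across 20 genera, and your mock community should reveal a bias that severe.

I also considered whether discarding over half the reads would hide the difference. At 10,000 reads, a genus at 0.1% contributes ten reads on average, and its chance of receiving none is about 1 in 22,000. Denoising and singleton removal may lose a few borderline genera whose reads are split among several variants, but nearly all those above 0.1% should survive. The real losses come further down: a genus at 0.01% averages one read and is missed at least a third of the time. Because the tails are similar, both groups should lose about the same number of these. Subsampling therefore understates total richness while leaving the gap largely intact.

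You should see lower observed genus richness in patients, by roughly 20 genera per sample. The counts will be about 80 for controls and 60 for patients, each plus a similar number of detected rare genera, so the proportional reduction may be somewhat under 25%. With 241 patients and 65 controls, the Wilcoxon test should detect this clearly, even with a between-person standard deviation of around 20 genera. You can keep the plan as it is and report the result as observed richness at 10,000 reads.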